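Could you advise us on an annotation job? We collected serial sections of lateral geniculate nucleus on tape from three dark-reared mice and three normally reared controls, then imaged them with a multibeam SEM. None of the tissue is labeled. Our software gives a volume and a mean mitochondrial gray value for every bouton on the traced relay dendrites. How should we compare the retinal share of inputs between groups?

Check every pale or ambiguous bouton's connections before comparing groups. Interneuron dendrites form F2 terminals that can match retinal boutons on both your measurements, so a change in inhibition could pass for a retinal change.

Remove from the retinal tally any candidate that both receives and makes synapses, or that traces to a dendrite with presynaptic sites. Keep those on axons with consistently pale mitochondria, and list unclear cases separately. Unchecked tallies remain putative and possibly inflated.

Labs disagree about this overlap, so measure how often pale boutons are F2 in each rearing group.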